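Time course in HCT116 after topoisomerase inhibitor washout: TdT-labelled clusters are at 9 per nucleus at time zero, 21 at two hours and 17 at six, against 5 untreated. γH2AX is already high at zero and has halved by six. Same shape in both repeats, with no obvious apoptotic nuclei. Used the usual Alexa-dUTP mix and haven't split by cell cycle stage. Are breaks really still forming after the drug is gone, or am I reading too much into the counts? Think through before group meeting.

The rise looks real, but doesn't prove new breakage. My best bet is that existing ends are becoming labellable. TdT needs a free 3′ hydroxyl, so the drug class matters.

- With a TOP1 poison, the 3′ end is protein-blocked until processed, so time zero undercounts.
- With a TOP2 poison, the hydroxyl is free but may be shielded until the protein is removed.
- Replication or repair could also generate ends, including nicks, while γH2AX falls.

I'll check cluster counts against total localizations, since merged clusters could depress time zero, and split by DNA content if available. Next time I'll add neutral and alkaline comets with proteinase K. Rising tails would support new breaks, while falling tails would favour unmasking.

If our mix follows a one-hour TUNEL recipe, natural dNTPs may outcompete Alexa-dUTP and leave ends dark at every time point. Before quoting absolute counts, I'll compare it with 50 µM Alexa-dUTP and 10 µM total dNTPs for 12 hours at 37°C, alongside no-TdT controls.

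For group meeting, I'll say that accessible ends peak at two hours in both repeats.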